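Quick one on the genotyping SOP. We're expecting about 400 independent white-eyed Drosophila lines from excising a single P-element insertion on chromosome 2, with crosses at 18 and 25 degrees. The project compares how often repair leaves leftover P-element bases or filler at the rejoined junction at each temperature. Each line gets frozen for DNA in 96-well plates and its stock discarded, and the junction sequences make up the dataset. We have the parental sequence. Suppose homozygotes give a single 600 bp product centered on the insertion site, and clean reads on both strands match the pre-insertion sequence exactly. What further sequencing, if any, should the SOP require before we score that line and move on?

Discarding the stocks makes it worth asking whether this assay could misclassify a junction. PCR with Sanger sequencing is dependable when the amplicon spans the whole feature, there is only one allele to read, and the reference is known. Here there are roughly 300 bases on either side of the break, the flies are homozygous, and the parental sequence is available.

The usual worry is an allele that fails to amplify. A large retained P fragment or a deletion removing a primer site can hide behind an intact homolog in a heterozygote. In homozygotes, those events would give a larger product or no product, and neither fits the stated result. Small footprints, filler and a retained second copy of the eight-base target duplication would all fall in the best part of both reads.

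An exact match does not reveal how the sequence was restored. Copying from the homolog can produce the same junction as precise rejoining, and distinguishing them would require informative flanking markers. But the stated comparison is how often extra bases remain at the junction, and neither route has left any. Temperature might alter the balance of repair pathways, but that would be part of the effect being measured.

The element could also have reinserted elsewhere without expressing white, or the chromosome could carry a distant lesion. Those possibilities matter when a revertant is kept as a control for phenotypic work. These lines contribute only a junction sequence, which a change elsewhere does not alter, so longer amplicons or genome sequencing across 400 lines would not improve the score.

Require no further sequencing. Score the line as restored to the pre-insertion sequence, with no residual P-element bases or filler, and move on. I am confident that the clean reads on both strands are sufficient for that call.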